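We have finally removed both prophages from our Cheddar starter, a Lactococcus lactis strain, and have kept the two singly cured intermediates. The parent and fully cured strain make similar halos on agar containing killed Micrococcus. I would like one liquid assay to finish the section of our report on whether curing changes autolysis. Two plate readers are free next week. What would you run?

Set one reader to 30 °C and the other to 37 °C, and run cells with and without 0.05% Triton X-100 in both. Give priority to the warm, detergent-free comparison. Triton can mask differences by permeabilizing membranes, and cooler plain buffer may barely lyse either strain. Your halos could miss such a difference too.

Harvest three or more independent cultures per strain at OD600 0.6 (5,000 × g, 15 minutes, 4 °C). Wash once with 50 mM potassium phosphate, pH 7.0, resuspend in it to 0.7, and distribute each across all four conditions. Record OD600 every quarter hour, prolonging slow runs. Subtract blanks, then express lysis relative to time zero as 100 × (1 − ODt/OD0).

Within each condition, look for a gap that exceeds culture variation and returns on a second day. It could go either way, since prophages may protect cells despite carrying lysins. With your equal halos, a gap only without Triton would suggest membrane involvement, although evidence for that explanation is thin. Test the intermediates in whichever condition discriminates, then restore the implicated prophage. Behavior in Cheddar needs its own check.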